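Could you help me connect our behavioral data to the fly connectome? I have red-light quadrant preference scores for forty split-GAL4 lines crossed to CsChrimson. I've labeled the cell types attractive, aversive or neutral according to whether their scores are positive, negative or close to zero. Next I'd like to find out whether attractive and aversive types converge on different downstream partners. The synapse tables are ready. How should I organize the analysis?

First rebuild your labels against empty split-GAL4 crossed to the same CsChrimson stock. These controls can prefer red light even when empty GAL4 flies don't, so your "neutral" types could be aversive and your "attractive" types inert. That would scramble the wiring comparison.

Support for this offset is narrow, so measure yours, interleaving controls and lines with matched rearing, retinal and light. Subtract the control mean from each line's mean, and label reliable differences by sign, correcting for forty comparisons. Leave uncertain types unassigned, then compare downstream partners.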